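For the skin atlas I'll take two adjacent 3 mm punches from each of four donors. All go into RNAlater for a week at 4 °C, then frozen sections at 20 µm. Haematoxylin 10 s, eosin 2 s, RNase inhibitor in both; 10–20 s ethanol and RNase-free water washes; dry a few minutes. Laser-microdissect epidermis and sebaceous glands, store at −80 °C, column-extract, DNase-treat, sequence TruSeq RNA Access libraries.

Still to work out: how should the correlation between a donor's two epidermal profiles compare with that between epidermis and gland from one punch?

Suppose the finished atlas showed duplicate epidermal profiles agreeing no better than epidermis and gland, despite acceptable library yields. One route would be RNA damage during sectioning, aqueous washes or laser cutting, leaving so few usable molecules that sampling noise dominated. Some fragmentation is likely, but RNA Access captures coding sequences by hybridisation and is designed for degraded material. Failure would require most fragments to fall below roughly 100 to 200 nucleotides. After RNAlater, seconds of inhibitor-protected staining, drying and cold storage, that is unlikely, and the laser damages mainly the cut margin.

Another route, invisible to library checks, is collecting neighbouring tissue. However, epidermis and sebaceous lobules are physically separate and recognisable even in 20 µm sections. A little duct or follicle would soften the contrast, whereas erasing it would require gross mixing.

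A donor's two epidermal profiles should therefore correlate more strongly than epidermis and gland from one punch. Adjacent epidermis shares cell composition, genotype and body site, while glands express a distinct lipid-synthesis programme, including FADS2, AWAT2 and ELOVL3. As rough estimates on log expression, the epidermal pairs should reach 0.9 or above and the cross-compartment pairs about 0.7 to 0.9, kept fairly high by shared housekeeping and epithelial genes.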